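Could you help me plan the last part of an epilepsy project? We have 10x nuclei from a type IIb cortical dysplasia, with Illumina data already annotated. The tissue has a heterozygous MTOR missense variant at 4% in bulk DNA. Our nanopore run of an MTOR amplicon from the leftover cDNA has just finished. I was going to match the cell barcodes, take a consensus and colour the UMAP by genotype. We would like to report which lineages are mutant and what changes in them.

Before colouring that UMAP, add a second set of calls in which every UMI is backed by your Illumina data. Valid barcodes and a good consensus can still give implausibly many mutant nuclei. Chimeras and tag errors are suspected, though unproven, and the short reads offer separate evidence that a molecule was there.

First, extract the barcode and UMI pairs assigned to MTOR from your Illumina alignments, keeping only retained nuclei.

Then filter the variant-spanning nanopore reads twice. Your planned barcode match gives the permissive set. Requiring an extracted pair gives the strict set. Genotype them separately, weighting bases by quality within each UMI and combining UMIs per nucleus with a Bayesian caller. Expect most nuclei to stay uncalled either way.

Now check the totals. With n molecules per genotyped nucleus, your mutant fraction should be near 0.08 × mean(1 − 0.5^n), or 4% to 8%. Sampling and capture can move that somewhat. If you see several times as much, or mutants among cells independently shown to be negative, demand more reads per UMI and more UMIs per call, then look again.

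Inspect endothelial cells and microglia too, but do not tune the filters until mutant microglia vanish. Labs disagree about whether microglia carry the variant in this disease. Any that survive strict calling deserve a DNA check, preferably in single nuclei, because sorted fractions can be impure.

Base your lineage figure entirely on strict calls. Their error rate is unknown, and a cleaner picture may partly reflect fewer calls, so show the denominators and mark thinly covered types as unresolved.

Finally, use the larger permissive set to compare mutant and reference-only expression within the established carrier types. Both groups will contain mislabelled nuclei, so make sure strict calls point the same way. If tissue remains, confirm your main findings with joint DNA and RNA profiling.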